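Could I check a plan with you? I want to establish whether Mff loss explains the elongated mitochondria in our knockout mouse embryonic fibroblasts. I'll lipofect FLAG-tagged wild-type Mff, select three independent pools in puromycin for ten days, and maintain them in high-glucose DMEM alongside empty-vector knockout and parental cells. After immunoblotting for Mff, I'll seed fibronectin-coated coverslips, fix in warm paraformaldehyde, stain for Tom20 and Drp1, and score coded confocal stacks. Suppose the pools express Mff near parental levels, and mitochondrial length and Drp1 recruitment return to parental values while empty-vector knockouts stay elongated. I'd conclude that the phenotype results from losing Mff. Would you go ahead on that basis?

We want to separate loss of Mff from anything else the knockout line has picked up, such as an off-target mutation or a clonal quirk. Putting Mff back tests that directly, so let's ask whether anything else could produce the rescue you describe.

Excess Mff can fragment mitochondria in its own right, which might mask elongation from another cause. Here, though, expression is near parental levels. A blot does average over a pool, but a mixture of overexpressing and nonexpressing cells should give us fragmented and elongated networks side by side, which would be apparent in the stacks. It would be unlikely to restore both length and Drp1 recruitment in three independent pools.

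Lipofection and puromycin can also stress cells and shorten mitochondria. However, the empty-vector knockouts go through the same treatment and stay elongated. Medium and substrate are shared across the groups, and warm paraformaldehyde helps preserve network shape, so handling is a poor explanation too.

We might wonder about the construct, because Mff is anchored by its C-terminal tail and has several splice forms. A badly placed tag or an unsuitable isoform would chiefly explain a failed rescue, whereas restored Drp1 recruitment indicates that this protein reaches mitochondria and works. Mff also acts at peroxisomes, but your claim is that its loss causes the phenotype, and that holds even if part of the effect is indirect.

None of these risks holds up well against the design, so I would go ahead as planned. If the results come out as described, we can be quite confident that the elongation in these fibroblasts results from losing Mff.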